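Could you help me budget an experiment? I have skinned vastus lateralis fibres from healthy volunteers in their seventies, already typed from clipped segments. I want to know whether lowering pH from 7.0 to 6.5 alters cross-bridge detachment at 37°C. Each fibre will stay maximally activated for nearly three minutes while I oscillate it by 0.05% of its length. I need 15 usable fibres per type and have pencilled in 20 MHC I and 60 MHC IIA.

Budgeting 60 fast fibres probably overstates your losses tenfold or more. Their reputed heat fragility appears to depend on attachment and imposed movement. Fix both ends with glutaraldehyde, clip onto the fixed regions, activate once at 15°C, and warm in relaxing solution. Keep your oscillations tiny. With these precautions together, expect about 5% exclusions in either type, or allow 12%. Testing 15/(1 − exclusion fraction) means 16–18 of each. The evidence comes from one laboratory, so track your losses, rejecting poor fits and tension drops above 10%. If exclusions clearly exceed 12%, inspect fixation before cooling.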